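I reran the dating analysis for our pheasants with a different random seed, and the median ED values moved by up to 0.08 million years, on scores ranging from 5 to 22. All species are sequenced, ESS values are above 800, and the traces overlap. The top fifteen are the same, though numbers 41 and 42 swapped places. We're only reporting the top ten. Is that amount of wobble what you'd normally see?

Yes, that is normal, and nothing needs fixing. Each seed draws a different sample from the posterior, so the medians will always differ slightly. Your largest shift is at most 1.6% of a score, and probably far smaller than the credible interval for any species. ESS values above 800 and overlapping traces are what you want from independent runs, and the swap between 41 and 42 just means those two are nearly tied.

There is no need for a third run. Remove the burn-in from each, combine them (LogCombiner does this if you used BEAST), and calculate the final ED values across about 1,000 trees drawn evenly from the pooled sample. Report medians and 95% intervals to one decimal place.

While you have those scores, count how often each species falls in the top ten. If the tenth and eleventh trade places frequently among trees, mention that they are close.

For the methods, it is enough to say that two independent runs converged, with ESS values above 800, median ED values differing by no more than 0.08 million years, and the same fifteen highest-ranked species.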